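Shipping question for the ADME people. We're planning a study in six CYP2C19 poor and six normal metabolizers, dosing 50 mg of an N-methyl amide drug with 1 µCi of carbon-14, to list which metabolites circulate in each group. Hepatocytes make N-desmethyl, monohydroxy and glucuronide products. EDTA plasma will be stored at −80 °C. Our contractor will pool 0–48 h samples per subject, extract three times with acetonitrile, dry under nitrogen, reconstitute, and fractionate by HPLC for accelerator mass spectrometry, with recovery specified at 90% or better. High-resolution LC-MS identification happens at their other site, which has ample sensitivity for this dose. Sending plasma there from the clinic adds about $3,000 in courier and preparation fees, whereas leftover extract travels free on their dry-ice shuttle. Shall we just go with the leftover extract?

Leftover extract has a real attraction, because LC-MS would identify peaks in the very material that was fractionated. Sensitivity is ample, pooling is reasonable for a list of circulating metabolites, and dry ice should protect the shipment. Poor extraction of a polar glucuronide is conceivable, but three extractions and the recovery specification limit how much labeled material could be missed.

However, that specification counts carbon-14 and does not show that the molecules are unchanged. Unlike the plasma, the extract has been through repeated extraction, evaporation and reconstitution. Is anything here likely to mind? Ordinary carbon-hydroxylated products and ether glucuronides should survive, and nothing stated points to a fragile acyl glucuronide.

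The N-methyl amide is a more specific concern. Its demethylation proceeds through an N-hydroxymethyl intermediate. On an amine that intermediate collapses quickly, but on an amide it can last long enough to circulate, yet still lose formaldehyde during handling, particularly with warmth or alkaline conditions. Your hepatocyte products fit this route, since the monohydroxy product could be that intermediate, although they do not prove it.

If it decomposed during drying, you would overstate the N-desmethyl metabolite and might omit a real circulating one. With the label outside the methyl group, recovery could still be excellent. Both instruments would agree, because both would see the same altered extract. Treating the groups identically would not rescue the list either, and if CYP2C19 performs this oxidation, you could misdescribe the very difference you are studying.

I cannot say that this conversion will happen, but I am fairly confident that it is worth $3,000 to guard against in a twelve-person radiolabel study. Send frozen plasma to the identification site. Have it analyzed promptly after a single cold precipitation with no drying step, alongside the free leftover extract, so that any conversion shows up and the radioactive peaks can still be assigned.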